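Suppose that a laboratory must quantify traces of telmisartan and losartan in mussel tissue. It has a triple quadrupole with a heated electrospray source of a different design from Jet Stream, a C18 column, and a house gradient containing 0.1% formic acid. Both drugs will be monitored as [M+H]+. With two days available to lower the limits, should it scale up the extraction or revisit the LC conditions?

A house gradient carries an additive chosen for other analytes. Because the influence of an additive on ion yield varies sharply among chemical classes, good service elsewhere says little about a new class. The inherited choice here is formic acid. If it is holding back the two sartans, a larger extraction would compensate only by consuming more tissue and bringing more matrix into the source.

There is a specific reason for suspicion. On a Jet Stream source, most sartans can give roughly tenfold more [M+H]+ signal with 1 mM ammonium fluoride than with 0.1% formic acid, whereas acidic herbicides and perfluorinated acids in negative mode differ by only 20–40%. With the mechanism unknown, the gain cannot be assumed for another source, but it is large enough to justify examining the LC conditions first.

The analyst should inject replicates with each additive at a level that would remain linear after a tenfold rise, about 5–10 ng/mL for 2 µL on an instrument of similar sensitivity. Thorough flushing and wide acquisition windows are needed at the switch. If the ratio of mean areas favors fluoride, and the weaker transition's signal-to-noise ratio also improves, the remaining time should go to checking spiked mussel extracts, aiming for 80–120% of the solvent response after subtracting the unspiked area.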